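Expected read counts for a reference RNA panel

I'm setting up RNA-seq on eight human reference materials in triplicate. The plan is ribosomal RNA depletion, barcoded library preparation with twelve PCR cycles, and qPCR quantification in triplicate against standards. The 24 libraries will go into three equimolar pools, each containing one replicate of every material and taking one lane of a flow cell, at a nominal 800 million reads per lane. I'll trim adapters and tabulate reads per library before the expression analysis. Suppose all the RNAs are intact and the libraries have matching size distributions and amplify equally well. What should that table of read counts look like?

Your starting arithmetic is 800 million reads shared among eight libraries, or 100 million each. If the table came out badly uneven despite clean qPCR standards and tight triplicates, I would work backwards to the steps those checks cannot see.

One is dilution and pooling. Triplicate wells made from one dilution share its error, and nothing measured beforehand catches a mispipetted pooling volume. A twofold outlier would need a real slip, though. With comfortable pipetting volumes, errors of roughly 10 to 20% are more likely. The usual systematic reasons for equal molarity giving unequal reads, namely differences in fragment size or amplification, are absent under your assumptions.

The other is lane yield, which library qPCR cannot guarantee. An underloaded or overloaded lane would lower all eight of its libraries together. Lanes on one flow cell, loaded alike, usually agree to roughly 10%, and it would take a substantial lane failure to compromise libraries this deep. Because each lane holds one replicate of every material, any difference also falls on all materials equally, and library-size normalisation handles the change in depth.

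You should therefore see 24 broadly similar counts, each near 100 million reads and about 12.5% of its lane's assigned reads, totalling around 2.4 billion if the run meets its nominal yield. As a rough guide, most should lie between 80 and 120 million, with a few percent of each lane lost to unassigned barcodes and little further loss from trimming, which mainly shortens reads. Expect perhaps a small shared shift by lane, but no consistent pattern by reference material, since equimolar pooling removes differences in library yield. Your plan is sound as it stands.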